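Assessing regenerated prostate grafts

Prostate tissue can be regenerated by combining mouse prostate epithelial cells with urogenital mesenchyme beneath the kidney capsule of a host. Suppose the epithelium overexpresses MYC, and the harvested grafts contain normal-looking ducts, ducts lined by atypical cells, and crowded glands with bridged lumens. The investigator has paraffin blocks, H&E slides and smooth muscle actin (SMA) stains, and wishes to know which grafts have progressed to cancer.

The customary reading treats a gland as invasive when its muscle sheath is gone and its nuclei look alarming. With MYC as the driver, both signs can fail. In transgenic mouse prostate, muscle disappears ahead of basal cells, leaving many in situ cribriform glands unsheathed. The first invasive buds then emerge from those glands with less atypia than prostatic intraepithelial neoplasia (PIN). An observer may thus promote precursors to cancer while overlooking real early invasion.

The essential remedy is to look for basal cells directly. Prepare three consecutive sections for H&E, SMA, and either keratin 5 or p63. Benign ducts must show basal labeling before any negative result is trusted. Luminal keratins are no substitute, as precursors and cancers both express them. Find the borders where SMA fades, search them at high power for flattened basal cells, and assign one of four categories.

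1. PIN has atypical but polarized columnar cells, open lumens and a mostly continuous basal layer.
2. Cribriform PIN has disordered layers bridging the lumen, some basal cells and no stromal entry. Its SMA may be nearly absent.
3. Apparent microinvasion consists of small buds or nests reaching stroma through SMA-free stretches. Note whether basal cells persist, and do not demand prominent nucleoli.
4. Unequivocal carcinoma infiltrates stroma or fat and is wholly without basal cells. Confirm their absence deeper in the block.

Keep the last two totals apart. Neighboring lymphocytes are supportive but never decisive, and neither Nkx3.1 loss nor increased MYC is required.

This scheme rests on descriptions of intact FVB mouse prostates and has no validated size cutoffs. Grafts build their own stroma and may follow a different timetable, so the criteria need revalidating. Read a pilot batch first without and then with the basal marker, note how many cancer calls are withdrawn, and settle the counting rules before examining the remainder.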